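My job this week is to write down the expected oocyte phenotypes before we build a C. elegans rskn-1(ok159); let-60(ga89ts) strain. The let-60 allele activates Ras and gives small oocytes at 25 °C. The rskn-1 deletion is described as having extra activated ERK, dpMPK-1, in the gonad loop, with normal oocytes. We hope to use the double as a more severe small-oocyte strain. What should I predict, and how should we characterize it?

It is tempting to add two sources of phospho-ERK together and predict tiny oocytes, but that gets the direction wrong. Losing rskn-1 suppresses the small oocytes of let-60(ga89ts) at 25 °C. It also enlarges mpk-1(ga111ts) oocytes at 20 °C, and neither interaction appears at the other temperature. Extra signal in just one region, with normal oocytes, should have made me pause.

RSKN-1 might help deliver the pathway's effect while damping MPK-1 phosphorylation, or it might influence growth by a separate route. My prediction is the same either way.

First, I'll build the requested double and also rskn-1; mpk-1(ga111ts), keeping wild type and all three single mutants for comparison.

Second, I'll hold one set at 20 °C and move another to 25 °C at mid-L4 for 24 hours, then measure oocytes in matched adults. This comparison matters most, so it gets the first microscope booking.

Third, I'll prelabel each genotype's gonads with a different marker antibody and pool them with wild type in dpMPK-1 antibody at 1:400, overnight at 4 °C. They go on one slide, with exposure set on wild type.

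Fourth, I'll score early pachytene, midpachytene, loop and proximal oocytes individually. In the rskn-1 single mutant I expect added signal in the loop and none added in early pachytene. I won't borrow lip-1 as a hyperactive control, because labs differ on which way it moves germline signaling.

Fifth, before writing that MPK-1 activity itself has changed, I'll check a substrate, such as HTP-1 phosphorylated at S325. Size can't establish that, as ooc-5 mutants have small oocytes with normal dpMPK-1.

Where stain and crosses conflict, my oocyte predictions will rest on the crosses. I'll tell the group to expect more nearly normal oocytes than with Ras alone at 25 °C, no interaction at 20 °C, and no use for this double as a more severe strain.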